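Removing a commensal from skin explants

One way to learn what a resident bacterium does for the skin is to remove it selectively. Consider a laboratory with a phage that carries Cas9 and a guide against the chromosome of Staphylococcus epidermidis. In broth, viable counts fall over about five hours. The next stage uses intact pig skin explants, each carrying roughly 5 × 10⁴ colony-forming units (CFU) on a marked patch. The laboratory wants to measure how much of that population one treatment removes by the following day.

The usual approach is to pipette on phage in buffer and allow a few minutes for adsorption, but this can make a sound construct appear inactive. Once the DNA is inside, the bacterium still has to make Cas9 and its guide RNA, and killing takes hours. A small drop dries on skin in roughly 15 minutes, which probably suppresses that expression. Deliver the phage in a hydrogel so that the cells stay moist.

1. Select a sterile, water-based gel with no antimicrobial additives. Verify that the phage stays active in it and that the strain survives it.
2. Multiply the CFU at treatment by the multiplicity of infection (MOI), then divide by the stock volume to find the titer needed. Here, an MOI of 500 requires 2.5 × 10⁷ particles, or 10 µL at 2.5 × 10⁹ per mL.
3. Just before dosing, fold that stock into a starting volume of about 40 µL of gel. Make matching gels with non-targeting phage and with no phage, since moisture alone can alter growth. Add both phages in buffer to test the vehicle's effect.
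4. Dispense with a positive-displacement pipette, coat the entire patch and leave it wet.
5. On spare explants, check that the surface stays moist for the five hours needed in broth. If it does not, give every group more gel or a non-absorbent cover.
6. At harvest, recover and plate bacteria from the skin and any cover.

Killing is the mean log₁₀ CFU with non-targeting phage minus the mean log₁₀ CFU with targeting phage in the same vehicle. If it is near zero, examine hydration before changing the dose or guide.

Support for this practice is limited to Staphylococcus aureus on mice, and gel may also help by improving retention or contact. The buffer groups will show whether it matters on your explants.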